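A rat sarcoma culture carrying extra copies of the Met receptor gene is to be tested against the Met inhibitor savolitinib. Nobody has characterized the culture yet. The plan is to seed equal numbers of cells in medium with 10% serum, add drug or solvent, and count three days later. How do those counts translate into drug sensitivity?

Most people would divide treated by control counts. If controls double d times and the drug blocks a fraction f of those doublings, that ratio is 2^(−fd). Without growth, it equals one whatever f is.

One Met-amplified mouse mammary tumor line stalls without Met's ligand, hepatocyte growth factor (HGF). Findings vary between labs, so check the sarcoma: run drug and solvent with and without 250 ng/mL HGF, calculating doublings as log2(final count/starting count). If growth requires HGF, keep supplying it and measure inhibition in those wells.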